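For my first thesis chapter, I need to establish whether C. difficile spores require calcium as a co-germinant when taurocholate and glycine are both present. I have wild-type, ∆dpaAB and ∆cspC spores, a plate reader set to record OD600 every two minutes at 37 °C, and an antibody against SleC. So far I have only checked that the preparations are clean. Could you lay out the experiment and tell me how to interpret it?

Your most important choice is to leave background calcium in the negative condition. Calcium as the sole co-germinant is half-maximal at around 2–5 mM, but germination also appears to need low-micromolar amounts, probably as a cofactor. Removing everything would make the signal seem indispensable.

1. Work with ∆dpaAB spores. The wild type releases enough calcium to stimulate neighboring spores.
2. Put 0.2% taurocholate and 50 mM glycine in ordinary HEPES/NaCl, pH 7.5, with no chelator or resin treatment. Name these wells "no added calcium," and pair them with wells containing 5 mM CaCl2.
3. Add a stronger condition, 1% taurocholate with 10 mM glycine, and run ∆cspC to measure settling.
4. Read for at least an hour. Expect only a 10–15% fall in the unsupplemented 0.2% taurocholate wells. Dipicolinate-free spores lose about a third of their OD at full germination, versus half for wild type, and need roughly four times as much glycine. Verify weak responses by blotting for pro-SleC cleavage.
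5. Separately, add 0, 2, 3, 4, 5, 7, 10, 20 or 50 µM EGTA to the unsupplemented mixture. Select the lowest dose that largely abolishes germination, probably near 5 µM.
6. At that concentration, compare no addition, EGTA only, equimolar CaCl2 only, and EGTA plus CaCl2.

Germination with no added calcium means that the co-germinant signal is dispensable. If EGTA inhibits and matched calcium brings back at least part of the response without stimulating alone, you also have support for a distinct trace requirement. Should calcium alone stimulate, that dose cannot tell the two roles apart.

In the chapter, avoid the phrase "calcium-independent." Present the cofactor as a hypothesis, since its target is unidentified and EGTA binds other metals. These doses come from a single strain background, so titrate again whenever you change strain or buffer.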